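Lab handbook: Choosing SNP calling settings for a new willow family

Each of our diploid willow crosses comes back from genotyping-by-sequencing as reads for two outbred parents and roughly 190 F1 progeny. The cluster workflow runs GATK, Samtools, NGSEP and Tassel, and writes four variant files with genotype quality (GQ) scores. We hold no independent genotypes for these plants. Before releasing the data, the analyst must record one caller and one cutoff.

It is customary to set a high GQ cutoff and compare callers at their common segregating markers. That overlooks monomorphic sites, where false heterozygotes can give one caller many times more spurious SNPs than another. Assess each complete file instead.

1. Exclude unrelated and poorly sequenced plants, repeats, and sites fixed for the alternative allele. After GQ filtering, require calls in about 80% of plants, because sparse calls give unstable frequencies.

2. For the n plants called at a site, compute heterozygosity, Ho = heterozygotes/n, and minor allele frequency, MAF = minor allele copies/(2n). We classify from these because a parent's call may be absent or wrong.

3. Treat Ho <0.2 as AA×AA, and score every minor-allele call as an error. Give this step the most attention, since overcalling shows up here.

4. Treat Ho of 0.2–0.8 as mappable. With MAF ≤0.37 (AA×Aa), score minor-allele homozygotes and inconsistent parents. With MAF >0.37 (Aa×Aa), score homozygous parents. False heterozygotes in progeny stay invisible here, because heterozygotes are expected.

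5. Treat Ho >0.8 as AA×aa, and score homozygous progeny and heterozygous parents. Never judge on this class alone, because it flatters callers that favor heterozygotes.

6. Repeat at a range of cutoffs, since GQ scales differ between programs. Plot monomorphic and mappable errors separately against the number of mappable calls, and AA×aa errors against that class's calls. Choose at matched yield, so that no caller wins simply by discarding data.

7. For mapping, release sites with consistent parents and Ho around 0.4–0.6, which removes most spurious SNPs. Widen the window in small families to allow for sampling noise.

8. Confirm that Ho clusters near 0, 0.5 and 1, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups match chromosomes. These patterns show that the family behaves as the classes assume.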